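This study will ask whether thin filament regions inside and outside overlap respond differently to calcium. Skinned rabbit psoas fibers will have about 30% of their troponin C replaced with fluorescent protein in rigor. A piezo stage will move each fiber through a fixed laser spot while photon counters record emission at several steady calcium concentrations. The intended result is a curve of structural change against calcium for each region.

The primary outcome will be orientation normalized for intensity. At each position we will record all four pairings of parallel and perpendicular excitation and emission, correct for background and detector sensitivity, and obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament axis.

Photon counts alone would confuse structure with label amount. After partial rigor exchange in psoas, troponin C is brighter in the I-band than in the A-band, so equal structural responses could produce unequal changes in counts. The P2 profile is largely insensitive to this unevenness. The pattern is known for glycerinated fibers exchanged in ATP-free EDTA solution near 2.6 µm, but results differ between laboratories, and we will check it in our preparation.

First, we will record sarcomere length during exchange and during each scan, and measure the instrument's point spread function (PSF) by scanning subresolution beads.

Second, we will compare total intensity in relaxed fibers with a uniformly labeled model convolved with that PSF. Label density ρ will stay uniform if they agree. Otherwise, we will fit it by zone and report the direction and size of the bias.

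Third, because the spot mixes light from adjacent zones, we will estimate zonal values at each calcium concentration by fitting observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ denotes convolution. Nonspecific binding will enter as an adjustable assumption, initially 10%.

Fourth, wherever zonal densities are needed, we will repeat the orientation fit with uniform density. We will also compare sarcomere-averaged P2 with whole-fiber values, expecting agreement without treating it as validation of individual zones.

The calcium curves will be drawn from fitted P2 and will describe the labeled molecules. We will conclude that the regions respond differently only where the difference holds under both density models.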